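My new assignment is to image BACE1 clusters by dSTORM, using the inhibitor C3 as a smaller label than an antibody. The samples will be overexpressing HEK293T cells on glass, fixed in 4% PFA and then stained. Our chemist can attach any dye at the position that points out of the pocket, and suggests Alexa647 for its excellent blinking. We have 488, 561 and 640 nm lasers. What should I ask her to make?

I should ask for Alexa488-C3, with Alexa568-C3 as the alternative. Good blinking is useless without bound probe, and Alexa647-C3 fails on PFA-fixed cells even though it stains live overexpressing ones. Pointing out of the pocket doesn't make a dye neutral, either: on C3, the other two dyes give a potency advantage of more than two orders of magnitude.

My starting stain will be 100 nM for 15 minutes at room temperature, alongside a coverslip preblocked with 2 µM plain C3. Then I'll tune the switching buffer and laser power for Alexa488.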